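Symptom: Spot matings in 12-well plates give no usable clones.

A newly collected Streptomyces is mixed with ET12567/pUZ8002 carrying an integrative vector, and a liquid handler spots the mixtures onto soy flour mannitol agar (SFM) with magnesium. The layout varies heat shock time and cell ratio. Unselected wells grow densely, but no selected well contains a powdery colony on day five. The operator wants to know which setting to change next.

Possible cause: Every well shares one agar. SFM can grow a recipient well while yielding no exconjugants at any setting.

Remedy: Make the medium the first variable. Fill half the wells with SFM and half with casein starch agar (per liter, 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, pH 7). Add 10 mM MgCl₂ to both. Split each half between your current donor and S17-1, which may raise yields tenfold or more where methylated DNA is not restricted. Reserve wells on both agars for plasmid-free donor controls.

Overlay with antibiotics after 14–20 hours at 30 °C, protect the wells from drying, and read them through at least day ten. Pick glossy, bald colonies too, because added magnesium can reversibly give exconjugants that appearance. Transfer them to selective agar lacking added magnesium and calcium, then check by PCR for both junctions and loss of the empty attachment site.

Limits: How often casein starch agar wins is unknown. Compare verified clones per well before committing to either medium.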